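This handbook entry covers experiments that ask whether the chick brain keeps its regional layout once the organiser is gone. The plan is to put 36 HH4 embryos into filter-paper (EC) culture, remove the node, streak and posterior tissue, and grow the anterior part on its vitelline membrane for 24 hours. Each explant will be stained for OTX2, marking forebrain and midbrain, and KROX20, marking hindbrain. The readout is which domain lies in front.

The dissection leaves a slot in the midline. Left open in a loosely confined explant, it often leads to OTX2 lying behind KROX20. The halves of the neural plate develop separately, collide and fold back into the gap, producing a reversal that is easily mistaken for lost polarity signals.

1. **Push the cut edges together with an eyelash knife until they touch.** This step and the next matter most. Together they give a healed midline, normal order and sharper boundaries over a day at HH4.

2. **Burn a close barrier all around the explant.** Make small spots in the membrane with a soldering iron at 250°C, near the tissue edge. Does room to spread add to the trouble caused by the slot? Our best guess is that it might, and the barrier takes little time.

3. **Check that the edges still touch, and record the head-to-tail axis.** Order must be judged against the original orientation.

4. **Confine some intact embryos just as tightly.** They reveal any effect of confinement itself.

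5. **Incubate for 24 hours, then co-stain for OTX2, KROX20 and CHORDIN.** CHORDIN identifies leftover or regenerated node-derived tissue. Analyse positives separately, and expect them to make up about a fifth.

6. **Score order only where both brain markers appear.** About a third of explants lack KROX20. Allowing for both losses, 36 embryos may yield only about twenty for the main analysis, so cut extras if you need more.

7. **If a closed explant reverses, film further ones.** You need to know whether the slot reopens before you blame patterning.

Closure does not restore the ventral markers SHH and NKX2.1 in CHORDIN-negative tissue, so their absence is no sign of a failed repair. Base your conclusion about regional layout on the closed, tightly confined, CHORDIN-negative explants that express both markers.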